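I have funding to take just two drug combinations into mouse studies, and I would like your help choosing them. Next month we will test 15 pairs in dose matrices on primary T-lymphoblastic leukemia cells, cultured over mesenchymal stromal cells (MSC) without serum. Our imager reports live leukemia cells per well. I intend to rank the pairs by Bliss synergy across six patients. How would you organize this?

Suspend the leukemia cells in MSC-conditioned medium when you plate them. In fresh medium they can pull the stroma into clumps that defeat segmentation, and an undercounted combination well looks like synergy.

Start spare MSC dishes six days ahead. With three days to go, at around 70% confluence, rinse with PBS and switch to serum-free screening medium. Seed assay plates with washed MSC in fresh screening medium the day before thawing. At thawing, centrifuge the dish medium and use the neat supernatant at once. Gently add one volume of cell suspension to the two volumes already in each well. Wait 24 hours, dose, and image 72 hours later.

Examine cocultures before dosing and at readout, repeating any screen with strong detachment. Then calculate Bliss excess from vehicle-normalized surviving fractions as S(A) × S(B) − S(AB), and favor pairs that score consistently across patients.

This precaution has only modest evidence behind it. Check on a few samples that single-drug curves agree between fresh and conditioned medium when both monolayers hold.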